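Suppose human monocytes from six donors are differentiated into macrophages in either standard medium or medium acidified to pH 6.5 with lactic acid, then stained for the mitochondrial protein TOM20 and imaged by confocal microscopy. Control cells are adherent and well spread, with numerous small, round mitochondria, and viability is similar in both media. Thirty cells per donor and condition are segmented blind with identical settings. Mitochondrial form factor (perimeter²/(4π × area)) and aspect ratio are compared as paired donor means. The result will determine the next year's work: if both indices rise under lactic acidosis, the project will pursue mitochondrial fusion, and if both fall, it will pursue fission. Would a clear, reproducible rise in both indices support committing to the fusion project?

The inference runs from segmented TOM20 outlines to individual mitochondria, and from their shape to fusion. Paired donor means avoid pseudoreplication, blinding limits selection bias, and similar viability argues against differential death. A reproducible rise would therefore reflect a real difference in the outlines, whose origin must then be traced.

An outline represents one mitochondrion only when its neighbours are optically resolved. In well-spread control cells, small round mitochondria lie apart in thin cytoplasm. Spreading under lactic acidosis is not stated, and differentiation at pH 6.5 could produce smaller or rounder cells without reducing viability. Their mitochondria would then crowd together. Confocal resolution is roughly 250 nm laterally and 600 nm or worse axially, so adjacent outer membranes would merge into one object.

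The possible effect is large. One circle has a form factor and aspect ratio of 1. Three touching circles in a row give ideal values of about 3 for both, somewhat reduced by blur. Both indices can thus rise without any fusion, and their agreement is not independent confirmation. Identical settings would reproduce the error in every donor. Moreover, the controls already lie near the minimum of both indices, so further fission could scarcely lower them, while clustered fragments could raise them.

Even true elongation would leave the mechanism open, since reduced fission lengthens mitochondria just as increased fusion does. The distinguishing feature of fusion is that previously separate mitochondria come to share their contents, which a fixed TOM20 image cannot show.

A rise in both indices would therefore not justify the commitment by itself. The next step is live imaging of a matrix-targeted photoactivatable protein in both conditions, where immediate spread measures continuity and later transfer reveals fusion events. The year should go to fusion only if that transfer increases under lactic acidosis.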